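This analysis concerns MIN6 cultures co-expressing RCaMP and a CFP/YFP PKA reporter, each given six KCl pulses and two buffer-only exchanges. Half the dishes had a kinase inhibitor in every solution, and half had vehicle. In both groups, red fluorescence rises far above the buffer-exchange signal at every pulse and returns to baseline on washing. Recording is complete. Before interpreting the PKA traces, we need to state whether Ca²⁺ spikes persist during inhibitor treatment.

Spikes will be scored directly from the existing RCaMP recordings. A more sensitive indicator, such as YC-Nano50 in sister dishes, is needed when a drug leaves RCaMP flat or ambiguous, because small spikes could then lie below its detection limit. Here RCaMP resolves every pulse in both groups, so additional dishes are unnecessary.

1. For each cell, we will subtract background and divide red intensity by its mean before the first pulse, giving F/F₀.
2. We will count a response when it begins with KCl delivery, exceeds that cell's buffer-only excursions and reverses on washout. The same rule will apply to both groups.
3. We will summarize responses by dish, treating dishes as the replicates.
4. We will align each cell's PKA reporter ratio with its own Ca²⁺ trace.

The report will state that spikes persist under the inhibitor, as measured in the same cells as PKA activity. Peak F/F₀ will be presented separately, since persisting spikes may still have changed in size. These uncalibrated intensities will not be converted to concentrations.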